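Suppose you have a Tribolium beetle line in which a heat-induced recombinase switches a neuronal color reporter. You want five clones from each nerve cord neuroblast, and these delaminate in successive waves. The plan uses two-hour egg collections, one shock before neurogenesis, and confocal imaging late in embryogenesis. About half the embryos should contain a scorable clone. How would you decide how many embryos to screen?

Model answer: Any calculation from the overall yield assumes that one pulse marks all progenitors about equally, although they develop on different schedules. Where marking depends on developmental state, a fixed pulse samples some types poorly, and extra replicates repeat the imbalance.

In the Drosophila nerve cord, heat-induced Flybow recombination appears to occur after delamination, often after the first division. An early shock there undersamples late neuroblasts. If the beetle behaves similarly, the calculation will underestimate the embryos needed, and scarce clones could be mistaken for scarce neuroblasts. This is only a suspicion for another species and recombinase.

I would therefore run a pilot with separate cohorts, one shocked early and one during late delamination. The fly windows are stages 5–8 and stage 11, but the beetle's must come from its own staging. If the bias carries over, late lineages should be better represented in the second cohort. I would size each cohort from its rarest target's frequency, adjusting the timing before increasing numbers. I would also compare clones with dye-labeled lineages, because first-born cells may be absent however many embryos are screened.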